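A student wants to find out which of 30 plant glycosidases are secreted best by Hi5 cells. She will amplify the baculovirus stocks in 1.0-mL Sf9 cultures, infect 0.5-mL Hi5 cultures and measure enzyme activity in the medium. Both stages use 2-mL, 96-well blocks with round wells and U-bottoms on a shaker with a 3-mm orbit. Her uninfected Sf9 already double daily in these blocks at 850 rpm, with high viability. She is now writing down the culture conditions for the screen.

Question 1. Most people would first try 850 rpm throughout, since the Sf9 thrive and faster shaking raises fears of shear. Why does that fall short?

Answer. Healthy Sf9 are the smallest cells in her workflow, and sinking speed rises with diameter squared. The larger Hi5 can settle and grow poorly below roughly 1,200 rpm. Low activity might then reflect a poor culture and be mistaken for poor secretion.

Question 2. Could she keep 850 rpm for amplification, which uses only Sf9? What conditions should she record?

Answer. She should raise the speed there too. An Sf9 cell that widens by 25% after infection sinks about 1.6 times faster, so her virus stocks are also at risk. After confirming that 3 mm is the orbit's diameter, she should set 1,200 rpm for growth, transfection, amplification and expression. This roughly doubles her orbital acceleration. She should use a breathable seal, 27 °C and about 70% relative humidity, and end each incubation within about four days to limit evaporation.

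Question 3. How can she tell that these conditions work?

Answer. The setting comes from a single laboratory, with no established upper limit, so she needs her own check. Using Hi5 and visibly swollen, infected Sf9 at their working volumes, she should look for sediment as soon as the shaker stops. She should then count the upper liquid, resuspend and count again. An increase means that cells had settled.

To compare speeds, she can try 1,000, 1,200 and 1,400 rpm, choosing one that gives no sediment, good viability and a dry seal. Finally, she should compare titers and enzyme yields with flask controls. If wells disagree, she should exclude settling before blaming a construct. A fluorescent infection marker will expose weak wells, and a second amplification can even them out.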